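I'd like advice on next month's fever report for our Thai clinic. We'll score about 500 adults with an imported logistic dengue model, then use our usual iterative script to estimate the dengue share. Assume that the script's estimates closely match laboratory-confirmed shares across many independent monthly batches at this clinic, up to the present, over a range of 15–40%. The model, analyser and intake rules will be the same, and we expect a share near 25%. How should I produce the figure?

Your script already agrees with confirmed diagnoses in repeated, independent batches from this clinic, with this model and over the relevant range. Iterative estimates such as expectation-maximisation tend to run high when a dengue model is taken to a new population, but your local agreement answers that concern directly.

Score next month's patients as usual. Let the script rescale their odds to its current prevalence estimate, average the resulting probabilities, and repeat until that average settles. Put the final value in the report as the month's model-estimated dengue share.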